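A protein left overnight with maleimide dye can turn fluorescent even when its target cysteine is blocked. The dye slowly attaches to amines instead, producing a wrongly labelled probe that nevertheless responds in a binding assay.

RNA bearing a propargyl tag at adenosine's N3 position also misleads. During gel purification it loses ten daltons, probably through ring opening and loss of a formyl group, yet the tag still reacts as intended. In each case, routine handling creates a convincing substitute.

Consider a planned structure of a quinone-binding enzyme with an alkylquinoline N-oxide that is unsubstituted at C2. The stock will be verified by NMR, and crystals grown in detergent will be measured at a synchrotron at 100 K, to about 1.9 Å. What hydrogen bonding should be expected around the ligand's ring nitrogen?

Here too, a reactive group undergoes a supposedly neutral procedure that may substitute one form for another. Irradiation corresponds to the incubation or gel, and continuous density to the working label. A model could therefore show an acceptor where the crystal holds a donor.

An intact N-oxide accepts hydrogen bonds through its oxygen. However, that oxygen can relocate to carbon, probably under X-rays and with unknown frequency. The likeliest product, a 2-quinolone, has a donor NH, and the stock's spectrum cannot exclude it. Establish the ring's orientation and the oxygen's position from omit density. If migration is plausible, refine each isomer with separate restraints, compare residual peaks and hydrogen-bond partners, and deposit the one supported.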